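A blot for glutamate chains is meant to show how well the enzyme TTLL11 modifies tubulin. I read that it also picks up an unknown protein between α- and β-tubulin, which flatters defective mutants unless both tubulins are located with their own antibodies.

Plasmid counting has a related weakness. A large DNA circle, once cut open, can run to the same place as a linear plasmid, and it takes specific probes to show both. Each method hides a second species where the expected one belongs.

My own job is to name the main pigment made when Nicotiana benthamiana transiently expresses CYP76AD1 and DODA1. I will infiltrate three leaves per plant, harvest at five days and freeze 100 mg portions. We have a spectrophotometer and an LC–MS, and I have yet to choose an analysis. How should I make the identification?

My equivalent of the crowded band would be m/z 551 with absorbance near 538 nm. I would instinctively write "betanin", although gomphrenin I fits equally well. The gels cannot tell me which to expect, but the little known about this host favours gomphrenin I. With no glucosyltransferase added, a native enzyme probably glucosylates betanidin at position 6 rather than 5.

Standards must therefore serve as my specific probes. I will extract each portion on ice in 1 mL of 50% methanol with 1 mM ascorbic acid and 0.5% formic acid. I will run it on C18 beside both betanin and gomphrenin I, using 2–22% acetonitrile in 0.1% formic acid over 20 minutes. Provided that the standards separate, I will assign the peak by retention time and confirm it by spiking with each.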